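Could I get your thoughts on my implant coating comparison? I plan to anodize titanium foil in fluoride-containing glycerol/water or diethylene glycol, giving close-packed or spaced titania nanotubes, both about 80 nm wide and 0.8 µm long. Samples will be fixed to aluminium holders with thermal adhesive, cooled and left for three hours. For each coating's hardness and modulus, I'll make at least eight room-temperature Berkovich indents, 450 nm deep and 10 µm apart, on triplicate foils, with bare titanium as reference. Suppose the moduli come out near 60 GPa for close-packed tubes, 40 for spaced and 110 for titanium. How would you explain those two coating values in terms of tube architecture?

I wouldn't explain 60 and 40 GPa by architecture alone, because neither would be the modulus of the coating. Each would be a combined response of the nanotubes and the titanium underneath.

My reason is the depth. You're pushing 450 nm into an 800 nm layer, or about 56% of its thickness. The usual guide for isolating a film is roughly 10%, and modulus is especially sensitive because the elastic field extends far beyond the tip. Could a porous layer crush locally and shield the substrate? That may help somewhat for hardness, but your contact would be roughly 3 µm across, with only about 350 nm of compacted oxide beneath the apex. The metal must contribute substantially to the unloading response.

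Which way would that push things? Titanium, at 110 GPa, is stiffer than either reading, and crushing densifies the tubes, so both intact coatings are probably more compliant than they appear. Since the thicknesses match, the ranking is probably real: close-packed tubes put more walls under the tip and brace each other, while spaced tubes bend and buckle more freely. But the substrate contribution depends on each layer's stiffness and how it collapses, so it won't cancel, and you couldn't call one coating 1.5 times as stiff. Hardness would likewise mix tube collapse with support from the metal.

I'd measure modulus and hardness against depth, using continuous stiffness measurement or partial unloading, and look for a plateau at roughly 40–80 nm. The tip touches few tubes there, so expect scatter and make many more indents. If there's no plateau, fit a film-on-substrate model to the shallower data, or grow tubes several micrometres long with the same diameter and spacing. Report any 450 nm results as apparent values for the coated foil.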